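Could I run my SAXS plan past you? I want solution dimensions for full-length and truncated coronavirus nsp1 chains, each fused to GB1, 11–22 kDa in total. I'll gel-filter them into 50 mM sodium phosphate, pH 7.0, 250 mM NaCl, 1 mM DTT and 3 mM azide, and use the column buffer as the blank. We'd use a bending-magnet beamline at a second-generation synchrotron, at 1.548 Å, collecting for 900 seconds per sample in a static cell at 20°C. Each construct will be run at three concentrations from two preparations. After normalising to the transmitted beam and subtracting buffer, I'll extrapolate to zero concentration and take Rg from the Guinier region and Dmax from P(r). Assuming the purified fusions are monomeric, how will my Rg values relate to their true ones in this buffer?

X-rays damage dissolved proteins mainly by generating radicals in water, which can cross-link chains and inflate Rg. Fifteen minutes in a static cell sounds long, but dose is what counts, and a second-generation bending magnet delivers orders of magnitude less flux density than a modern undulator. Exposures of this length are ordinary on such sources, and your DTT and azide both scavenge radicals, so I wouldn't expect appreciable aggregation. Comparing early and late frames would confirm that at no cost.

The column buffer gives a matched blank, while the salt and extrapolation deal with interparticle effects. Your Rg values should therefore match the true ones for the whole fusions, GB1 included, within roughly a few percent.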